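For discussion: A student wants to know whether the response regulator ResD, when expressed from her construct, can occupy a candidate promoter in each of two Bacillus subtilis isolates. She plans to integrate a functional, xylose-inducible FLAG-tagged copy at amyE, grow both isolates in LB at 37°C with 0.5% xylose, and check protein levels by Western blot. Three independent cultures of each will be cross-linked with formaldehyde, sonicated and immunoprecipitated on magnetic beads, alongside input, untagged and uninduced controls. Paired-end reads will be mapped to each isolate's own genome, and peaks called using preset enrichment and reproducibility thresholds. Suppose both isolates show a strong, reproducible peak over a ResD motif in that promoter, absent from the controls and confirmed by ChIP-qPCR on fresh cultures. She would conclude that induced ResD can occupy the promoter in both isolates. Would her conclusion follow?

My first thought is how much ResD the induced cells contain. A thousand molecules in roughly a femtolitre is between one and two micromolar, and xylose induction could plausibly supply several times that. If promoter affinities lie roughly in the tens to hundreds of nanomolar, the protein could fill sites that native levels leave mostly empty, and saturation could hide differences between the isolates. That would undermine a claim about normal occupancy or equal affinity. She claims only that induced ResD can occupy the site, so the objection does not apply.

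Could the inducer or the activating signal fall short? Xylose at 0.5% is about 33 mM, and LB contains little glucose to repress induction. The isolates might consume xylose at different rates, and ResD phosphorylation varies with oxygen supply. However, a shortage of either would tend to weaken binding, making an absent peak hard to interpret. Here both peaks are strong, and the Western blot checks expression.

I then ask whether something else could create the peak. Heavily transcribed regions can appear nonspecifically in immunoprecipitates, but enrichment over a ResD motif that requires both tag and induction fits specific occupancy much better. Replication in rich medium produces copy-number differences of roughly severalfold, but these extend over huge distances and appear in the input. Mapping to each isolate's own genome limits alignment artefacts, and qPCR on fresh cultures argues against a library artefact.

Resolution also sets a limit. Fragments of roughly 200 to 500 base pairs are much longer than the motif, and formaldehyde can capture proteins through their partners. She therefore has not proved contact with particular bases, but occupancy of a promoter requires neither that proof nor an effect on transcription.

I see little remaining risk that these results would mislead her, and I am confident that her conclusion follows as worded. She should go ahead as planned and report that induced ResD can occupy the promoter in both isolates.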